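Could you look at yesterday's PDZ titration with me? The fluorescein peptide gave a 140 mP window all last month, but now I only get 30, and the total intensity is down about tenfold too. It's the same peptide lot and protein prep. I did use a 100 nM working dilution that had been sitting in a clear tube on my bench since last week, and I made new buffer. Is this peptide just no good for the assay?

The peptide is almost certainly fine, since it worked all last month. My best bet is the old working dilution. Fluorescein bleaches in room light, and a peptide at 100 nM can be lost to the tube wall over a week. With a tenth of the signal, background makes up much more of the reading and can squash the window.

The new buffer is the other suspect. Fluorescein dims sharply below about pH 7, so a badly misadjusted buffer could do this and weaken binding too. Leaving out the detergent would also let peptide stick to the plate.

Check the buffer's pH, then thaw a fresh aliquot of stock. Compare old and fresh dilutions in the new buffer and in last month's buffer, or a carefully remade batch. Read each with and without saturating PDZ, alongside buffer blanks, and look at intensity as well as mP.

- If the fresh dilution works in both buffers, the bench tube was the problem and you can discard it.
- If the fresh dilution is dim only in the new buffer, remake that at pH 7.4 to 8 and check it against the recipe, including detergent.
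- If everything is dim, compare the gain, filters, read height and plate type with a good run from last month. Free fluorescein at the same concentration will tell you whether the reader or the peptide stock is at fault.
- If intensity recovers but the window does not, try a fresh protein aliquot, spun and with its concentration rechecked.

I would repeat yesterday's titration rather than try to rescue it, since turning up the gain amplifies the background too. From now on, keep the concentrated stock frozen in small, dark aliquots, and dilute it on the day in a foil-wrapped, low-binding tube with 0.01% Tween-20. Reading one peptide-only well before each titration will catch this before you spend any protein.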